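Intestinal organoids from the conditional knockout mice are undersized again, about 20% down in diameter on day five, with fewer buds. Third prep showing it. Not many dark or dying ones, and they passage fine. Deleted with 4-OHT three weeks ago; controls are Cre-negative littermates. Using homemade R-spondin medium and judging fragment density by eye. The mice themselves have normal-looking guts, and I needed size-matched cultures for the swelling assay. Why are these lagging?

After three preps, my best bet is a real, mild growth defect, which the gut's niche can mask in vivo. Uneven seeding or weak R-spondin could exaggerate it, and lingering Cre toxicity is less likely.

Seed about 100 counted fragments per dome, comparing one batch of your medium with and without 500 ng/ml recombinant R-spondin. If counting closes the gap, it was density. Rescue by R-spondin suggests greater niche dependence. Include vehicle-treated cultures from the same floxed, Cre-positive mouse and, if available, 4-OHT-treated Cre-only organoids to separate deletion from animal and Cre effects.

For swelling, start the knockouts a day earlier, analyse an overlapping size range and normalise to starting area.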